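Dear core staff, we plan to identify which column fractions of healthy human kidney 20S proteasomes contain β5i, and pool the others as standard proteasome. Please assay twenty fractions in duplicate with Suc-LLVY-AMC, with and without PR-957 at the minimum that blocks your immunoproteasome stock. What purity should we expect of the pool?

It may be lower than you hope. You are sorting unknowns with a dose fitted to one sensitive target, which makes weak responders resemble true negatives. Cultured neurons can likewise ignore stripes of a guidance protein that repel their neighbours, yet respond to stronger stripes. Here, fractions containing β1–β2–β5i proteasomes could retain enough activity to enter your "standard" pool.

That subtype needs more PR-957 than immunoproteasome does, although the shift hasn't been validated in tissue. We suggest first titrating all four purified subtypes from 10 nM to 10 µM, with 30 minutes at 37°C. We would then screen your fractions at a dose that fully blocks β1–β2–β5i while sparing standard proteasome, and immunoblot for β5i before pooling.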